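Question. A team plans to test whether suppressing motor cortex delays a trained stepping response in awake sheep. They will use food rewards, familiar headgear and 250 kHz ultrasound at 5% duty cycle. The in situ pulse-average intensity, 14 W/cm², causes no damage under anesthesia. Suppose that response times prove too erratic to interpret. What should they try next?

Model answer. The exposure was approved without a conscious subject, whereas the task requires an attentive one. Harmless stimuli can still distract, and anesthesia hides this. Most awake sheep shake their heads or move suddenly at this intensity, through an unknown mechanism. Such interruptions probably explain the scatter, and averaging more trials could turn them into a false cortical delay.

The team should reduce the dose animal by animal, since neither normal tissue nor a low duty cycle ensures tolerance. Each sheep should receive about ten seconds of sonication, repeated at lower intensities until no reaction occurs. Around a third of the original, or 5 W/cm², is a reasonable expectation. They should then confirm by electromyography during steady walking that contralateral suppression persists, and repeat the task with off-target controls at each sheep's final intensity.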